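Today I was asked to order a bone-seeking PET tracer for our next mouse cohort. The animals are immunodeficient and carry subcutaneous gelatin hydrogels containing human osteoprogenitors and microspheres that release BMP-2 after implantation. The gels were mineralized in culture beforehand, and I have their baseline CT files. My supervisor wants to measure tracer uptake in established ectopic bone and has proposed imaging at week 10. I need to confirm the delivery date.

A hasty decision to image by week 3 would give me immature tissue when we want established bone. That early deadline belongs to precultured gels implanted under the skin without an osteoinductive factor, whose mineral can vanish from about week 5. Ours release BMP-2, so they have a stimulus for lasting bone formation and that deadline does not apply. I will order the tracer for week 10, outline each implant on the accompanying CT, measure uptake as usual, and confirm bone by histology afterward.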